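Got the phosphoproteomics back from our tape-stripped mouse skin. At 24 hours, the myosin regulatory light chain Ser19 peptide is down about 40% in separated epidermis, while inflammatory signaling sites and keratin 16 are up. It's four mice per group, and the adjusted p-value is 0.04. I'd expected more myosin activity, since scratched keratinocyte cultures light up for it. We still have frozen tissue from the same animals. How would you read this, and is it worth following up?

I'd read it as a plausible but provisional fall in average epidermal myosin phosphorylation, and it's worth one modest follow-up. Keratin 16 and the inflammatory sites show that the injury worked. An adjusted p-value of 0.04 is respectable, although with four mice per group the size of the drop is uncertain.

It needn't conflict with your cultures. A scratch activates myosin within minutes to hours, mostly in edge cells on a stiff surface. Tape stripping is a barrier injury, usually without a migrating edge, and by 24 hours the epidermis is becoming hyperproliferative. My first guess is that you've lost or diluted differentiated upper cells with high junctional myosin activity. A real relaxation within cells, perhaps after an early peak, comes next. Handling is also possible, since warm enzymatic or heat separation can change phosphorylation, and injured skin may separate differently.

Check the existing data first. Look at individual mice, missing values and site localization, and normalize to total light chain if you have the proteome. See whether the doubly phosphorylated Thr18/Ser19 peptide rose, because that could lower the singly phosphorylated form while activity increases. The peptide is also shared among closely related light chains, so check smooth muscle markers for unequal dermal carryover.

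If the frozen tissue is intact skin, I'd section it and stain for phospho-Ser19, total light chain and keratin 14 or 10, scoring each layer blind. That bypasses the separation step and distinguishes a lost bright layer from a general decrease or a hidden basal rise. If it's separated epidermis, blot for Ser19, Thr18/Ser19 and total light chain, lysing straight from frozen in hot SDS buffer. Avoid whole-skin lysate, where muscle would confound the result.

Those samples can confirm the measurement, but they aren't independent replication. If the drop holds, run a new cohort at about 1, 6, 24 and 48 hours.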